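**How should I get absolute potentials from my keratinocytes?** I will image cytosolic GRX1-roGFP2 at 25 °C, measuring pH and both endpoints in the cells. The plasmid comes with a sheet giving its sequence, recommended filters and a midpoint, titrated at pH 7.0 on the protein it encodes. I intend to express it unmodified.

**Accepted answer:** Taking someone else's calibration is risky when their subject differs from yours. A fever-inducing chamber temperature that suits one mouse strain can overheat another. The equivalent here would be giving a glutaredoxin fusion the customary midpoint of free roGFP2. The fusion seems to lie near −290 mV, so using −280 mV makes results about 10 mV too oxidizing.

Your sheet, however, describes the very protein you will express, so any effect of fusion is already included. Simply use its midpoint. Calculate the oxidized fraction, OxD, from your endpoints, with the usual 488 nm intensity correction. Then add 12.85 ln[OxD/(1 − OxD)] to the supplied value and subtract 59.16 × (pH − 7) mV.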